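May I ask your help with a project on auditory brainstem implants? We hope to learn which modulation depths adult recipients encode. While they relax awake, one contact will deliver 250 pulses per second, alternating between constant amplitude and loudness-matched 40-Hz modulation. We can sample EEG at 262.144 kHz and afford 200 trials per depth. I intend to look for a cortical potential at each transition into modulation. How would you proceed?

Test those same trials for a steady-state response, meaning activity synchronized to the modulation. In adult Cochlear Ltd cochlear-implant users receiving apical, monopolar stimulation at 900 pulses per second, most show it at 50–75% depth, while only a minority show the transition potential. That isn't established for brainstem implants, but if it carries over, your plan would underrate encoding.

Begin with a few recipients at 100% and 50%, confirming that they hear the change. Use the opposite mastoid against Cz, and try linear interpolation from 100 µs before each pulse onset to 900 µs after. Apply Hotelling's T² at 0.05 to the complex 40-Hz coefficients and, separately, to the transition waveform low-passed at 14 Hz.

Device artifact can look synchronized too. In everyone, collect 300 epochs of 1.024 seconds at full depth for each of 34, 37, 40 and 43 Hz. Latency in seconds is the slope of unwrapped phase lag in degrees against frequency, over 360. Artifact sits near zero, whereas neural responses in cochlear-implant users take 30–50 ms.

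If transition potentials appear at 50%, go shallower with both measures. If only neural synchrony appears, use that. If neither does, test behaviorally.

"Why would the transition potential go missing, and would the reason change your plan?"

The cause is unsettled. It might be that one response follows every cycle while the other marks a single event, or the potential might simply be lost in noise. Either way, its absence cannot show that encoding failed, so score both.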